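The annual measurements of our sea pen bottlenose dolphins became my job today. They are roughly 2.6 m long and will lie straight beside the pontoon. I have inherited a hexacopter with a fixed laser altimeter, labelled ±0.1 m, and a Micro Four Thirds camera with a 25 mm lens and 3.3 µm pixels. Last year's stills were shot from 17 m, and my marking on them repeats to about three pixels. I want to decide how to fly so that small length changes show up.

Every length I report will be pixels × pixel pitch × height / focal length, so both my clicking and the laser feed into it. At 17 m, three pixels cover about 7 mm, which is trivial. Height is the weak input. With the aircraft tilting and the beam misreading water, I should allow about 0.35 m, whatever the label says. That is over 5 cm of dolphin, probably well beyond any posture error in a straight animal.

Climbing trades a little marking precision for a much steadier scale. The best height is √(length × focal length × height error / (marking error × pixel pitch)), which for me is √(2.6 × 0.025 × 0.35 / (3 × 0.0000033)), or about 48 m. Believing the label would put me at 26 m. I'll plan on 45–50 m and expect to at least roughly halve the scatter without much changing the mean.

My allowance is an inference from thin evidence, though. After calibrating the lens, I'll hover repeatedly over a measured floating pipe at 17, 30 and 48 m, correct for tilt, and smooth out bad readings. The scatter will let me revise the height error, and fresh flights will show whether the rostrum and fluke notch stay clear.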